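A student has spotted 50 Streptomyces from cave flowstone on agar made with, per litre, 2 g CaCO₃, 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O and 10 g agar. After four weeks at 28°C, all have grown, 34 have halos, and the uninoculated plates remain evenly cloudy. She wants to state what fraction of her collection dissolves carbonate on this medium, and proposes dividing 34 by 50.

Start from how a halo arises. A strain must be capable of dissolving carbonate, and the plate must allow it to do so visibly. If D of N strains are capable, and a fraction s of those show it on a given medium, the halo count is H = sD. Because s cannot exceed one, H/N is at most D/N.

Glucose in minimal agar can make s small for cave Streptomyces, even though it aids clearing on dilute nutrient agar. When every plate contains sugar, most dissolvers may therefore go unseen, and negatives need retesting on minimal agar without it.

Her recipe is already a minimal medium with no added sugar, so glucose suppression cannot explain her 16 negatives. Every strain grew, and the controls exclude spontaneous clearing. Her question concerns this medium alone, so the ordinary calculation stands:

H/N = 34/50 = 68%.

She should report that figure with the recipe and incubation conditions, and describe the other 16 strains as showing no detectable dissolution on this agar.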